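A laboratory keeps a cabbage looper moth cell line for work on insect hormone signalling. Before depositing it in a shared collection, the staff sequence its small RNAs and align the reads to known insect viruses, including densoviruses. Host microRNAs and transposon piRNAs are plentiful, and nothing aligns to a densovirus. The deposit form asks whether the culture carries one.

Consider how a viral read arises. The virus must be present, the host must cut its RNA into small pieces, and the library must capture them. Roughly:

Expected viral reads = library depth × viral share of the small RNA pool.

That share is zero in uninfected cells, but it can also be essentially zero in infected cells that do not process the virus. Greater depth cannot separate these cases, and host microRNAs vouch only for the library. In mosquito cells, one densovirus-infected stock can yield abundant viral piRNAs while another infected stock of the same line yields none. The evidence is limited, but moth cells cannot be assumed exempt.

The deciding measurement must therefore bypass host processing. Run RT-PCR on random-primed cDNA from this culture's total RNA, with two amplicons per candidate virus, a host gene, and positive and water controls. Compare untreated, DNase-treated and RNase-treated aliquots. DNase-resistant signal requiring reverse transcriptase indicates transcripts, whereas RNase-resistant signal indicates DNA. Until both amplicons agree in a controlled test, enter "undetermined" on the form.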